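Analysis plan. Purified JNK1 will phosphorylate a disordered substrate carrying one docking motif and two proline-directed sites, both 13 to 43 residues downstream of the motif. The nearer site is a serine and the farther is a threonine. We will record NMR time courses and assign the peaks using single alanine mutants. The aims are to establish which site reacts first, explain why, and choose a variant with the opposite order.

An early serine will not be taken as evidence for proximity, because position and sequence vary together here. Over this range, JNK1 rates depend mainly on the acceptor, with serine faster than threonine, and on its flanks. Distance contributes little, although upstream placement strongly suppresses a site.

1. The primary comparison will use two constructs with matched flanks and fixed positions, differing only by exchange of the acceptors.
2. Each occupancy curve will be fitted to p(t) = 1 − exp(−kt) and checked for approach to completion.
3. We will report r = k_fast/k_slow separately for each construct, with its spread across replicates.
4. Lags, or changed rates in the alanine mutants, will count against independence. For independent sites, a fraction r/(1 + r) of molecules reacts at the fast site first.
5. If reversal fails, we will exchange the acceptors together with their flanks.

Clean reversal remains an inference, largely from one scaffold, and results from other labs are mixed. The analyst should therefore check the distance assumption with a construct in which only the motif moves.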